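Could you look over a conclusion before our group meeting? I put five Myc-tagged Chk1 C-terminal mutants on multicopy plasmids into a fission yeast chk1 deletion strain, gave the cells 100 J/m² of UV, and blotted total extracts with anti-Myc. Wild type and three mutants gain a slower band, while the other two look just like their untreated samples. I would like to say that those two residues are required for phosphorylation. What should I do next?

Hold that claim for now. Multicopy expression lowers the fraction of Chk1 that shifts, and a mutation can make it invisible even while wild type shifts nearby.

Immunoprecipitate with anti-Myc from 10 mg of protein, using untreated and irradiated cultures of both mutants, wild type, S345A and empty vector. Divide each eluate between a phospho-S345 blot and a Myc blot. Any reproducible induced phospho-band means yes, however faint. Report "no detectable S345 phosphorylation" only if that band is missing, recovery matches wild type, wild type responds and the negative controls lack phospho-signal.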